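When you remove something and an effect disappears, how do you know what you removed? Immunologists inject clodronate liposomes into a mouse's abdomen to kill the macrophages there. But the liposomes drain into blood and kill most liver macrophages too, so an outcome blamed on abdominal cells may belong partly to the liver.

Microbiologists add catalase to honey to destroy peroxide, and call the lost antibacterial activity peroxide's share. Yet catalase can also weaken another antibacterial ingredient, methylglyoxal, possibly by binding it. In both cases, one tool reaches two contributors, and the subtraction names only one.

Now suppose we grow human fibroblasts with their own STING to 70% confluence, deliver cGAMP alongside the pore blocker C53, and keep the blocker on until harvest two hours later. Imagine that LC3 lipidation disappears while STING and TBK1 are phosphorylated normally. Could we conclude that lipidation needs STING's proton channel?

The channel is our intended target, as the abdominal cells and the peroxide were. What corresponds to the liver, or the methylglyoxal? Transport does. STING must travel through the Golgi to the vesicles where most lipidation happens, and C53 given with agonist can arrest it in puncta before it arrives. We could be crediting the channel with the consequences of a failed journey.

You may object that phosphorylation shows everything else is working. As it happens, the arrested protein still activates TBK1, which no analogy could have told you.

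Not every laboratory gets the same result, so look in your own cells. Stain STING and Golgin97 every half hour after cGAMP alone, expecting peak overlap at 30 to 60 minutes. Add C53 then, while LC3 is still diffuse. Don't wait two hours, because established lipidation won't reverse. Run agonist-only, blocker-only and simultaneous controls, and verify by confocal microscopy that, with delayed C53, STING both reaches the Golgi and moves on.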